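A cell biologist would naturally assume that blocking the last step of cellular recycling leaves the first alone. Yet the blocker bafilomycin raises an initiation signal even in fed cells, probably through reactive oxygen species. Taking those cells as the resting state can understate what starvation does.

Yeast researchers can be caught by Lifeact, a marker for actin filaments. It can partly normalise a mutant's shape, probably by affecting the filaments, so the supposedly untreated mutant is already partly rescued. Both reference conditions have been changed by the means of studying them.

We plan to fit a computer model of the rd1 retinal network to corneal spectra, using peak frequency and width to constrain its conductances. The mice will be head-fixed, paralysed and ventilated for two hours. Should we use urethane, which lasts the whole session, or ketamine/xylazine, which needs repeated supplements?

Either drug will reach the network whose properties we want to infer. If an experimental aid acts on its subject, its effects get recorded as the subject's own. Our anaesthetic corresponds to the blocker and the marker, except that we cannot leave it out, so we need an independent reference.

Isolated retina supplies one, and its frequency agrees with the 10-15 Hz seen under ketamine/xylazine. Urethane gives 7-8 Hz and cuts the width from about 5 Hz to 1 Hz. The cause is unknown and the data are few, but a model fitted to that spectrum would build a drug effect into its conductances. Proceed as follows.

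1. Choose ketamine (87.5 mg/kg) with xylazine (10 mg/kg), given intraperitoneally.
2. Work out the timing of 10% ketamine supplements in unparalysed mice.
3. Establish surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg). Monitor heart rate continuously, and supplement at any sign of arousal.
4. Fit only ketamine/xylazine spectra, expecting the broad 10-15 Hz peak to persist under paralysis.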